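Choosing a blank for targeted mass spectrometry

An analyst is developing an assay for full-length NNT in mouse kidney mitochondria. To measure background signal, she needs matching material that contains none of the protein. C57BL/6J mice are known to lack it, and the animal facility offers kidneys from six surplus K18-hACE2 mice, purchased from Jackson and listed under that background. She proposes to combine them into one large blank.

Each donor needs an Nnt genotype before anything is combined. K18-hACE2 began on a mixed C57BL/6J and SJL/J background, and neither direct purchase nor further backcrossing guarantees the deletion. Any or all of these kidneys could contain NNT, and one carrier would put real analyte into the blank.

Test DNA from every donor by PCR that recognizes both the intact and deleted alleles. Pool only homozygous deletion tissue, because heterozygotes also make full-length protein. A peak from an untyped donor cannot be dismissed as interference.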